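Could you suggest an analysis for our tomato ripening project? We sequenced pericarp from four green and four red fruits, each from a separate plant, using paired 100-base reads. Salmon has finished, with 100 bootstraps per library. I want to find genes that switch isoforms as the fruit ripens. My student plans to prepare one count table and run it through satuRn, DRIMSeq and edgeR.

Prepare two tables. Shared reads make isoform estimates extra noisy, so import with catchSalmon and calculate `catch$counts / catch$annotation$Overdispersion`. That table suits edgeR, limma and DEXSeq. Keep the untouched estimates for satuRn, because dividing pushes false hits up its list. Skip DRIMSeq, which overcalls either way.

With four fruits per stage, expect little from satuRn. Rely on edgeR 4.6 or later: filter and normalize the divided table, then run glmQLFit and diffSplice for much better sensitivity with false discoveries controlled. Not every lab agrees, so check that your t-test P-value histogram is flat except near zero.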